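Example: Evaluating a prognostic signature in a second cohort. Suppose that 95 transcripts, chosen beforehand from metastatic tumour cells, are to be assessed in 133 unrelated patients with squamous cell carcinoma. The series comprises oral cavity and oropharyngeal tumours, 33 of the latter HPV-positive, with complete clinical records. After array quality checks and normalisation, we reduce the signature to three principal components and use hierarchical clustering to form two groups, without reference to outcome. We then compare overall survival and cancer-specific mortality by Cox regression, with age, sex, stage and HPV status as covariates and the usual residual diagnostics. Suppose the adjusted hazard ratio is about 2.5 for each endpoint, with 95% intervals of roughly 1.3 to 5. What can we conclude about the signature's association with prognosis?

The first thing I would ask is what these transcripts went through before they were measured. Once its blood supply is cut, a tumour cell becomes hypoxic and switches on stress genes, and its RNA gradually decays until the tissue is stabilised. A long wait could therefore leave a handling pattern on the array. To create your result, though, that pattern would have to dominate the leading components of 95 preselected transcripts, pass the quality checks and track mortality independently of stage. Most transcripts change little over ordinary collection delays, and haphazard delays would tend to blur the groups, so this is an unlikely explanation.

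A cell carrying active HPV has a more lasting history. E6 and E7 have been disabling p53 and Rb, giving it a distinctive expression profile that survives collection. These tumours could well cluster together, and their better prognosis could inflate a crude comparison. However, your estimate already compares patients of the same HPV status. Leaving a spurious hazard ratio of 2.5 would take substantial HPV misclassification concentrated in one cluster, or a badly misspecified model. Nothing here suggests either. If the clusters simply reproduced HPV status, the adjusted estimate would be very imprecise, whereas your interval is about what a cohort of this size should give. Repeating the fit in the 100 remaining patients would be a reasonable illustration, with a wider interval expected.

You can conclude that the signature is associated with overall and cancer-specific mortality in this second cohort, beyond age, sex, stage and HPV status. The transcripts were fixed beforehand and the groups formed without outcomes, so this is real independent support. The best estimate is a 2.5-fold hazard, although the data allow anything from a modest to a large effect, and the two endpoints share many deaths. Use in individual patients would still require a fixed classification rule and evidence that it improves prediction.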